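A hasty reader of data on the protein EF-Tu might count every high-signal molecule as compact, since two attached dyes exchange more energy when close together. However, freezing and thawing sometimes creates a similar signal, for unknown reasons. The general difficulty is that handling damage can imitate the very state being sought.

Exercise

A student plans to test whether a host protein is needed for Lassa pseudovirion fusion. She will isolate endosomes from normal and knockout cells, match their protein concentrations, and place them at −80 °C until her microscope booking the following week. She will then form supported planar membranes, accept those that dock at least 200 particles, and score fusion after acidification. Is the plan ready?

Solution

Notice that a storage step separates the material she wants to describe from the material she will measure. Freezing can disrupt an organised structure while leaving enough intact to pass a simple quality check.

Her endosomes correspond to the labeled protein. The state she seeks is binding without fusion, and damage could imitate it, just as it imitates compact EF-Tu. Viewed alone, the knockout would seem to prove the protein essential. If the normal membranes also failed, any real difference would vanish.

The plan therefore needs changing. Endosomes thawed from −80 °C can form malformed membranes that dock normally but have lost the ability to support fusion, so her acceptance test would miss the damage. She should isolate both preparations together, store them at 4 °C and finish within two weeks. Because fusion declines by about 25% over that period, she should compare them on the same day, accepting a session only if the normal-cell membrane is smooth and supports fusion.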